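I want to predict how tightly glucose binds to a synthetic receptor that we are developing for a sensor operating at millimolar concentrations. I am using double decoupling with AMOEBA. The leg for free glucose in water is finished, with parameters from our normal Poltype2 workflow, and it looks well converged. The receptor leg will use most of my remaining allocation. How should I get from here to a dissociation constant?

Before spending that allocation, check glucose's hydroxyl oxygen quadrupoles against their gas-phase values and restore them to 100%. Normal workflows apply a small-alcohol factor of 0.6 or 0.7. Divide every affected component by that factor, and add no hydrogen scaling. Left reduced, they make hydration about 4–6 kcal/mol too weak relative to the conventional, admittedly uncertain, reference. Some of that may cancel in the receptor, but each uncancelled 1.4 kcal/mol shifts your constant tenfold.

If the parameters change, repeat the water leg. Test it by subtracting both aqueous switching-off terms, electrostatic and van der Waals, from the vacuum electrostatic term. The β anomer should give roughly −26 kcal/mol.

Then run the receptor leg with identical sugar parameters, using three replicates per anomer. Calculate ΔG°(bind) = ΔG(off, water) − ΔG(off, receptor), including restraint and standard-state corrections, and Kd = exp(ΔG°/RT) in mol/L. For equilibrated glucose, 1/Kd = 0.36/Kd(α) + 0.64/Kd(β).

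Full quadrupoles worsen diffusion in concentrated solutions, but yours is safely dilute. Their benefit inside receptors is unestablished, so check one affinity by titration.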